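The aim of the method I was reading is to harvest vesicles rich in messenger RNA from stem cells given DNA by electrical pulses. The cargo can peak within hours and then fall, possibly as the cells recover, although vesicles keep coming. Anyone who pours off the early medium loses the best material. My note to myself is that a system can still look busy well after the response I want has passed.

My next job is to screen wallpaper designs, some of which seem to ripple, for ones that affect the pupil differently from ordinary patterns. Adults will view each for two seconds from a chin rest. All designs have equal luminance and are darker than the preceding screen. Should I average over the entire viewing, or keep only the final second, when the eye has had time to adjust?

The second option reads a triggered response only after a wait, which gives recovery time to erase it. Image onset is my electrical pulse, and the first second is the medium I would be pouring away. The timing is something I have to know about pupils: responses can separate by image type at about 350–500 ms, and motion illusions can cause a constriction that starts reversing near one second. Scored late, a rippling design could pass as ordinary, or even as dilating.

So I'll take the first option, averaging baseline-corrected diameter from onset to offset for every design. Because a dip and rebound can cancel, I'll also fit a slope over roughly 400–650 ms and compare it within viewers. The constriction may be only partly perceptual, so each rippling design gets a stable-looking partner matched in luminance, colour, shapes, contrast and spatial frequency. After recording, I'll ask everyone how much each one moved.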